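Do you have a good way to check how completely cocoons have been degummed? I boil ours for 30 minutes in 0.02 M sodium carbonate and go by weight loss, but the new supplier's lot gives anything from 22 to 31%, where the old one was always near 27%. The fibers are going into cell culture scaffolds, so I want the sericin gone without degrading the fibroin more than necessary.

I'd use picric acid and carmine staining, which turns residual sericin red and leaves fibroin yellow. Run raw fiber and your old degummed lot alongside, and confirm by SEM if possible. Buy picric acid as a solution and never let it dry out, as it becomes explosive.

Weight loss alone can't distinguish incomplete degumming from variable sericin content. Reboil a weighed portion for 10 minutes in fresh carbonate: losing more than another 1 to 2% suggests leftover sericin.

To tighten the spread, remove pupal debris, cut and mix several cocoons, use about 400 mL per gram, rinse three times, and dry to constant weight before both weighings. Then compare 20, 30 and 40 minute boils and take the shortest that stains clean, since longer boiling lowers fibroin's molecular weight.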